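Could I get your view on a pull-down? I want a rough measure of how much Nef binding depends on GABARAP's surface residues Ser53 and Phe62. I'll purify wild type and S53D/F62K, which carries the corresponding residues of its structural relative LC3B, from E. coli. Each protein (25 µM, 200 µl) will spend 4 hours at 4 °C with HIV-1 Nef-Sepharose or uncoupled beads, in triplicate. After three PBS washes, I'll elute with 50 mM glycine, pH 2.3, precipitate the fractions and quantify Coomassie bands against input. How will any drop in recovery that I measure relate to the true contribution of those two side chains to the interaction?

Let's start with what else could lower recovery. If the double mutant misfolded, we would lose binding and wrongly credit two contacts. But both positions are on the surface, and we're installing residues that LC3B carries on the same ubiquitin-like fold. To unfold a substantial fraction at 4 °C, we would have to spend nearly all of the domain's stability, roughly several kcal/mol, and two such swaps are unlikely to cost that much. If the mutant purifies as a soluble protein like the wild type, we have little reason to suspect its fold.

Now let's follow the protein onto the beads. We load 5 nmol, roughly 70 µg, so retaining even one or two percent gives us a Coomassie band. That band reflects both initial occupancy and survival through three washes. If 25 µM is well above the dissociation constant, saturation can hide a modest weakening, while faster dissociation during washing can exaggerate it. This matters if we want an affinity ratio, but much less if we want to distinguish a major loss from a minor one.

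We should also keep in mind what we changed. Aspartate and lysine add charges as well as replacing the original contacts, so we're measuring the joint effect of making these two positions LC3B-like.

So we can read a clear drop, after subtracting uncoupled-bead background and normalizing to input, as a real, rough measure of how much Nef binding depends on the residues at those positions. Misfolding is unlikely to inflate it. A large drop marks the pair as an important determinant, though half the recovery would not mean half the binding energy. We can run this as planned, and would need single alanine mutants and a binding titration only to assign an energy to each side chain.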